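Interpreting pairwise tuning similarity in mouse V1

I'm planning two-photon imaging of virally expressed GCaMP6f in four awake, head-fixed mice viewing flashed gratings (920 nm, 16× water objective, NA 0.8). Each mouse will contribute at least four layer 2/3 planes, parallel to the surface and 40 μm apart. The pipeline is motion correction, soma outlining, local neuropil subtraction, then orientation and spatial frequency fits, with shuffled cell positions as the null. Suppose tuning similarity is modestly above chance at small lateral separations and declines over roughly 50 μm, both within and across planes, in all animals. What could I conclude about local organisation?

The natural reading is that similarly tuned neurons cluster weakly over tens of micrometres. The cross-plane result could be undone if one neuron appeared in two planes and was paired with itself. However, somata are roughly 10–15 μm across and these optics give an axial resolution of roughly 5 μm, so a soma cannot span planes 40 μm apart. Duplication also could not explain the within-plane decline, and local subtraction reduces the shared neuropil signal.

The reading therefore holds. Layer 2/3 shows modest clustering of orientation and spatial frequency tuning over about 50 μm laterally, extending through the sampled depth. That is consistent with loose minicolumn-like organisation, with plenty of diversity among neighbours.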